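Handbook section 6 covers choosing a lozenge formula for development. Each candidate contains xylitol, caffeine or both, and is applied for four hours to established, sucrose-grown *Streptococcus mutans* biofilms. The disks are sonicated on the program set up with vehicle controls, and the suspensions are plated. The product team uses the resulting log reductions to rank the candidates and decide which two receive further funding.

1. Hold the ranking until dispersal is verified. These ingredients can strengthen biofilms within hours, probably through a glucan-binding lectin. Because a clump yields one colony, the formula that toughens most could win.
2. Try 4, 8, 12 and 16 ten-second cycles on every candidate and the vehicle, checking for aggregates microscopically. Controls alone would set the requirement too low.
3. Adopt the fewest cycles that break up the most stubborn sample. Confirm that vehicle counts do not drop, since sonication can kill.
4. Repeat all groups at that setting, and rank only those comparable counts.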